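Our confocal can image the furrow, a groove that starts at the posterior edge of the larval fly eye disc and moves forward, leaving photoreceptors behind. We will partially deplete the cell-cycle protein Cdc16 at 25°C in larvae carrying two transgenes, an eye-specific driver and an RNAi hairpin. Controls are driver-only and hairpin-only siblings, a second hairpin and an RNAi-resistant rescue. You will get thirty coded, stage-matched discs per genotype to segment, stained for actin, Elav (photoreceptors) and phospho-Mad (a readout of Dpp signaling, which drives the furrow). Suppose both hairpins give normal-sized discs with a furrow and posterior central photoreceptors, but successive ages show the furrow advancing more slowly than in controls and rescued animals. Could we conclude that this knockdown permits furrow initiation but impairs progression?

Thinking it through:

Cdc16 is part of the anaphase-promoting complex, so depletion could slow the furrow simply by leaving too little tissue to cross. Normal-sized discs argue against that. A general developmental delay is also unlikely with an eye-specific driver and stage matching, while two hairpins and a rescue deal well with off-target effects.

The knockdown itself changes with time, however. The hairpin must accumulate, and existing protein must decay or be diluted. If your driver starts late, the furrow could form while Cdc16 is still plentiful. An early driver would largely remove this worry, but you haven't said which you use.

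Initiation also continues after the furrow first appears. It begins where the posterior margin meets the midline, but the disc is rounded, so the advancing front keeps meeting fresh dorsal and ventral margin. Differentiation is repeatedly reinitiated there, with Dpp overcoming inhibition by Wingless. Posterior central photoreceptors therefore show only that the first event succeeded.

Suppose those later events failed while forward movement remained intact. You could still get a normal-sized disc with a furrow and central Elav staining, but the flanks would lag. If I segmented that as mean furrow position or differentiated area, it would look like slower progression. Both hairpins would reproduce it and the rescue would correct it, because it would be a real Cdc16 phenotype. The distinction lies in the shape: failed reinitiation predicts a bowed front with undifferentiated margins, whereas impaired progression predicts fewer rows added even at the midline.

Does your claim depend on that distinction, though? Lagging flanks would help explain why an existing furrow crosses the disc poorly, but the groove and central photoreceptors would still show that it began. I can describe the shape from the same images. Driver timing would matter if you claimed that initiation needs no Cdc16, whereas you say only that this knockdown permits it.

Could the measurement itself worsen the defect? Partly depleted tissue might be sensitive to an extra genetic element that healthy controls tolerate. Your knockdown larvae carry only the driver and hairpin, however, and actin, Elav and phospho-Mad are all stained after fixation. Nothing used to see the furrow or its signalling can have altered how it developed.

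So yes, if both hairpins give those results and the rescue restores the pace, you can conclude with good confidence that this knockdown permits furrow initiation but impairs progression. Go ahead with the planned genotypes, and I will measure advance along the midline when I segment the coded discs.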